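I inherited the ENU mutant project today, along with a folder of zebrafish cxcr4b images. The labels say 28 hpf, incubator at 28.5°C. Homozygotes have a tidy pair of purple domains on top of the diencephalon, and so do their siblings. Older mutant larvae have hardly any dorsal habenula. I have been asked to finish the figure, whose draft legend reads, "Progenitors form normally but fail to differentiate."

Which cells am I actually looking at? Habenular expression this young should be a handful of cells on the left, or nothing. An even pair fits pineal projection neurons much better, and my mutants could keep those without making any habenular progenitors. For now the legend can only say that epithalamic staining, probably pineal, is preserved and progenitor status is unknown.

So I need another cross, fixed at roughly 36 and 48 hpf. The earlier batch gets fluorescent cxcr4b, HuC/D and DAPI, then dorsal confocal stacks. I'll draw round the pineal first, going by anatomy because HuC/D lights up both organs, and judge each habenula on its own. The timing isn't firmly established, so I want practically every stage-matched sibling positive, and the mutant's retina stained, before I trust a blank.

The later batch gets brn3a, with the tectum serving only as a staining control.

If cxcr4b is normal and brn3a drops, the draft's later defect is plausible. If both vanish, the trouble starts earlier, though I'd still have to test for delay and cell death.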